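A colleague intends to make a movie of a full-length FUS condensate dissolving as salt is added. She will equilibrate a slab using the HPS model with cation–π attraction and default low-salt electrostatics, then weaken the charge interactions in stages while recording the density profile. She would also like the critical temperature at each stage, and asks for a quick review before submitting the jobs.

The starting state needs to change. Her series can go no further than removing the Coulomb term altogether, and for FUS in this model that leaves the critical temperature statistically where it began. She should therefore not expect it to reproduce the dissolution that real FUS undergoes at intermediate salt. Starting from twice the default strength would gain her little.

She should equilibrate with the Debye–Hückel Coulomb term multiplied by four, retaining the HPS term, the cation–π term and the low-salt screening length. This lifts the critical temperature by roughly 4%, which gives the later stages something to take away. At 400 K on the model's temperature scale, the slab is then just below its critical point, and reducing the multiplier to two dissolves it.

Her caption should present the movie as an empirical imitation of adding salt. So near the critical point, any small loss of attraction can melt a slab, so the melting does not reveal why real FUS dissolves. With that caption, she should submit the jobs starting at fourfold strength and stepping down to twofold.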